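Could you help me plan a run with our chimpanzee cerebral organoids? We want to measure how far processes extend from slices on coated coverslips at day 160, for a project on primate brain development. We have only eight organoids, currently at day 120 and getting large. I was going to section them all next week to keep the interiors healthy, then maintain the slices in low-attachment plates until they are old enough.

Keep all eight intact until about day 155, then cut and plate in a single sitting, with 1–3 hours of recovery between. Weeks in suspension may protect the interior, but even days there can stop slices adhering to glass. Losing the centre is the smaller cost, as it generally drops away and leaves a viable rim that settles and sends out processes. Plate those rings.

This advice rests on limited observations and may not carry across species, so try one organoid a week earlier and confirm that its slices stay down.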